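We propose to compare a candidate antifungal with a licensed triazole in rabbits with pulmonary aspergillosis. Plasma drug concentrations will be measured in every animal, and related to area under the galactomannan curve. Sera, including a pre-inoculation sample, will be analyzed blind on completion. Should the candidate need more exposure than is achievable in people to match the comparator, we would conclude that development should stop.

A reviewer might ask about variable absorption, but measuring each animal's concentrations answers that. My concern is that the baseline is collected without being able to influence enrollment. An area under a curve includes whatever signal the subject brought with it, so a steady background is scored as uncontrolled disease.

Uninfected rabbits can have a galactomannan index above 3 that persists throughout an experiment. The reason has not been identified. In the candidate's groups, these animals would tend to inflate the exposure required, and could end a sound program. In the comparator's group, they would make the benchmark too easy. Removing them on completion would weaken both estimates, and baseline subtraction cannot be trusted to fix them. As written, the proposal would not securely support stopping.

Please make a low baseline a condition of entry. State the cutoff, beginning with 0.5 and checking it in your uninfected rabbits. Assay during acclimatization, ahead of catheter surgery, and replace animals whose positivity is confirmed on a new sample. Repeat within a day before inoculation, and obtain those results before randomizing. Budget for reserves according to the failure rate in your first batch, and specify that positivity first appearing after inoculation will never be grounds for exclusion.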